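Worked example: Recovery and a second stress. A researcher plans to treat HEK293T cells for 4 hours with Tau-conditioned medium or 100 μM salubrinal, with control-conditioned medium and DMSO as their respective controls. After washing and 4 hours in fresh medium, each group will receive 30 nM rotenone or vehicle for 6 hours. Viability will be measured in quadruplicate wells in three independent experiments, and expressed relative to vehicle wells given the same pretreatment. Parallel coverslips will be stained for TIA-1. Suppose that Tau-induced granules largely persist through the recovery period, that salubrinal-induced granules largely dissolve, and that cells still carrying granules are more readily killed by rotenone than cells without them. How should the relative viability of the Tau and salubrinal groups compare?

My first question is whether rotenone will work here as it does in neurons, which depend heavily on respiration. HEK293T cells in glucose-rich medium can fall back on glycolysis, so 30 nM for six hours should kill few unstressed cells. That would erase the comparison if granule-bearing cells were equally resistant, but I'm given that they are more vulnerable. A mild challenge suits that question, although it limits the size of the effect. Since rotenone can alter ATP and tetrazolium signals without killing, I'd favour a membrane-integrity readout that includes any detached cells.

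Could 100 μM salubrinal itself cause damage? It might slow growth or cost some cells, but each group is divided by vehicle wells with the same pretreatment, so that loss largely cancels. To change the ranking, it would have to leave a rotenone-specific vulnerability as large as Tau's after washout and granule dissolution. That seems unlikely after a four-hour exposure, and comparison with the DMSO group would reveal it.

I therefore expect lower relative viability in the Tau group than in the salubrinal group. Tau-treated cells will meet rotenone with many granules still present, while salubrinal-treated cells should respond much like their DMSO controls, probably staying near 100%. The Tau group should also fall below its control-conditioned medium group. The gap may be modest, being roughly the extra fraction of cells carrying granules multiplied by their extra probability of dying.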